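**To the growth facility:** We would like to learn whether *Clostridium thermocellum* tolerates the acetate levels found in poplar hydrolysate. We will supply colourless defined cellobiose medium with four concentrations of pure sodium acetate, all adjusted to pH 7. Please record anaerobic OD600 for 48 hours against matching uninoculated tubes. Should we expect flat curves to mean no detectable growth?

**Reply:** Acidification by the additive would be the obvious concern, but you are matching the pH across treatments.

Your request resembles assays in which the medium absorbs at the wavelength used to follow the cells. If that absorbance declines during incubation, it offsets the signal being sought. In real poplar hydrolysate, wild-type and tolerant *C. thermocellum* can remove enough colour to give negative readings. A flat curve there needs a blank from the culture's own supernatant, or another biomass measure, before anyone calls it no growth.

Fading requires colour to begin with, and neither your medium nor sodium acetate supplies any. So yes, you can read the curves normally. We will zero on the matching tubes and compare changes from inoculation with replicate noise. Report any flat curve as no detectable growth within 48 hours.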